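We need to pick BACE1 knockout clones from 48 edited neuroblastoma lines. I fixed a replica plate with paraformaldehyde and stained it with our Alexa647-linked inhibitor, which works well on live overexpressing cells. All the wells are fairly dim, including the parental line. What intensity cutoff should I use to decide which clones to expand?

Set no cutoff yet, because dim wells may contain enzyme that your probe cannot bind. The dye is part of the ligand, even on an exposed linker. Alexa647 can weaken an inhibitor so that it stains live overexpressing cells but misses fixed enzyme. Remake it with the rhodamine Alexa488 and measure potency beside the unlabeled inhibitor, since this preference may not transfer between compounds. Require fixed parental cells to show signal that preincubation with about 2 µM unlabeled inhibitor removes. Then restain, select clones at that blocked baseline, and confirm them by sequencing.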